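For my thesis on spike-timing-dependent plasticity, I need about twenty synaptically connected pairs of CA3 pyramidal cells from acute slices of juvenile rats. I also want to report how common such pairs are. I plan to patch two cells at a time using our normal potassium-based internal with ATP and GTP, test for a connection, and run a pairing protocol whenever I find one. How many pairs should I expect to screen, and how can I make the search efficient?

The usual approach is to keep screening with normal internal until enough connections turn up, but in rat CA3 slices that solution hides most of the ones you want. With ATP and GTP in the pipettes, fewer than 1% of pyramidal pairs appear connected. Without them, about 4% do. Finding twenty therefore means upwards of 2,000 tests with your present recipe, or roughly 500 with the nucleotides removed. Better seals won't close the gap, since even a flawless recording cannot show a silent connection.

I would organise the search like this.

1. Mix an internal with no Mg-ATP and no Na2-GTP, and use it in both pipettes. There is no need to substitute other ions.
2. Work through pairs one after another at 33–35°C, spiking each cell and checking its partner for a direct excitatory response.
3. Write down every test, whether or not the pair lasts long enough for plasticity. Connections found divided by tests made is your detection rate.
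4. Give that rate as a lower bound and name the solution, because removing the nucleotides seems to bring back only part of what is missed.
5. Budget about 500 tests to find twenty connections, and more to cover recordings lost before the protocol ends.
6. Track response amplitude from the start of every connected recording.

The last step matters especially for your thesis. Nucleotide-free solutions can cause rundown, a slow decline in responses that could pass for depression or obscure potentiation. In your first connected pairs, follow the response for the full length of the experiment without pairing, so that you know how much it drifts on its own.

A connection found with your normal internal is still a real connection, but that recipe makes the search slow and the frequency far too low. Start screening without ATP and GTP, and judge any effect of spike timing against those unpaired recordings.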